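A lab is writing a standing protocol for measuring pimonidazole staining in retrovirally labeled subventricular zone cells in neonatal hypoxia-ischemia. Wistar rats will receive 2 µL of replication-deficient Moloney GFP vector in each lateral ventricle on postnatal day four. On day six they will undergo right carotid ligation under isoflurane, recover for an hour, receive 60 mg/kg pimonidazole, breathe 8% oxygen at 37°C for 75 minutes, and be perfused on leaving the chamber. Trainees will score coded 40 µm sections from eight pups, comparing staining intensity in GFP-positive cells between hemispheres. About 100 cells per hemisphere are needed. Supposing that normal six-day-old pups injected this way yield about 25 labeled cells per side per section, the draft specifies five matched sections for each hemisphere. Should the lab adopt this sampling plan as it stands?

Five sections at 25 cells each give about 125 cells per hemisphere, a quarter more than needed. That yield comes from normal pups, though, so I need to decide whether it carries over to a hemisphere that has just been ischemic.

My main worry would be cell loss, because subventricular progenitors are vulnerable to hypoxia-ischemia, and losing the most hypoxic ones would both cut the count and bias the staining. But these pups are perfused straight from the chamber, only about two and a quarter hours after ligation, and the severe insult occupies just the last 75 minutes. Death and clearance mostly unfold over many hours to days. Even cells destined to die should largely still be there to score.

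Could the injury alter the labeling instead? Moloney vectors need dividing cells, but the injection comes two days before surgery, when these animals are no different from the normal pups. Changes in proliferation or migration have too little time to shift the numbers much. GFP needs oxygen to form its chromophore, yet protein that has already matured stays fluorescent, and ordinary GFP typically has a half-life of about a day. Any quenching from tissue acidosis should largely reverse in buffered solutions. Early swelling might spread the cells slightly, but I see no reason to expect it to remove a fifth of them from each section.

That leaves ordinary variation. If counts were roughly Poisson, a total of 125 would have a standard deviation of about 11, putting 100 more than two deviations below the mean. Clonal clustering and uneven injections will widen that spread, so an occasional hemisphere may fall short. However, the target is approximate, and the outcome is intensity compared within each of eight pups, so averaging 90 cells instead of 100 would barely affect precision. Matched sections and coding already address anatomical level and scorer expectations.

I am fairly confident that the normal yield is a sound guide at this immediate endpoint. The lab should adopt five matched sections per hemisphere as drafted.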